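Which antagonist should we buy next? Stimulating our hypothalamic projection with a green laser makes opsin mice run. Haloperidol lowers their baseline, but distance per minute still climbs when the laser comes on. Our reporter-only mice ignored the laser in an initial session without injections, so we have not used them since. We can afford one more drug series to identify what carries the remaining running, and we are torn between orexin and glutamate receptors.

**Best answer:** Picking either now would treat the remaining running as opsin-driven, and you could spend your budget chasing a reaction to the laser itself. Animals that ignore light when undrugged may respond to it under an activity-lowering drug. Laser-off periods cannot expose this.

Bring back the reporter mice first. Give both groups haloperidol and vehicle in counterbalanced order with washout, matching light power, prior exposure and the off, on, off schedule.

For every session, subtract baseline distance per minute from the light-on value. Avoid percentages, which low baselines inflate. Check whether haloperidol alters this change in reporter mice. Then calculate S, the mean opsin change minus the mean reporter change, with a confidence interval for each treatment. S(haloperidol) − S(vehicle) tests attenuation.

Pursue a second receptor for the residual only if S(haloperidol) is reliably positive, and include drugged reporters in that series too. If both groups rise and the interval is wide, you have yet to establish a residual. Evidence for this artefact is narrow, so let your own controls show whether haloperidol produces it.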